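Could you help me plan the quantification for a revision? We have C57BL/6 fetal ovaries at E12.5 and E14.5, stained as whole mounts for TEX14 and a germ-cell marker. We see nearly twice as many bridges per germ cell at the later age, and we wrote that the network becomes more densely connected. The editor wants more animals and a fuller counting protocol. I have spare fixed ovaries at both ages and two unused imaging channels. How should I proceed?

Counts like yours arise from two events: a bridge forms, and it later gathers enough TEX14 to be seen. Expect TEX14 on only about half of RacGAP-positive bridges at E12.5, but on about 90% at E14.5. That alone can nearly double your count, and adding animals will not remove the bias. The essential change is to let RacGAP define a bridge.

1. Stain the spare ovaries for RacGAP, TEX14, your germ-cell marker and a membrane marker. Use z-steps no larger than 0.5 µm, since bridges are about 1 µm wide.
2. Switch off the TEX14 display and mark every RacGAP ring, or bar in side view, that joins two germ cells. Confirm its position in three dimensions, because ordinary midbodies and remnants also stain. Call this count B.
3. Restore TEX14 and grade each marked bridge as absent, partial or complete. Partial and complete together give T, since early TEX14 is patchy. Keep the negative bridges in B, or you will again lose half the early count.
4. Count germ cells, N, in the same volume.
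5. For each ovary, report B/N as abundance, 2B/N as connections per cell and T/B as the maturing or mature fraction.
6. Check that nearly all TEX14-positive bridges carry RacGAP. If they do not, troubleshoot the staining.

Your original measure is T/N = (B/N) × (T/B), so you can now see which factor changed. Keep the claim of denser connections only if B/N rises. If only T/B rises, describe maturation instead, and label the original graph "TEX14-positive bridges."

The fractions I quoted have a narrow evidence base and may shift with antibodies and staging, so rely on your own T/B. Also acknowledge that staining cannot show whether each RacGAP-only ring is open or will persist.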